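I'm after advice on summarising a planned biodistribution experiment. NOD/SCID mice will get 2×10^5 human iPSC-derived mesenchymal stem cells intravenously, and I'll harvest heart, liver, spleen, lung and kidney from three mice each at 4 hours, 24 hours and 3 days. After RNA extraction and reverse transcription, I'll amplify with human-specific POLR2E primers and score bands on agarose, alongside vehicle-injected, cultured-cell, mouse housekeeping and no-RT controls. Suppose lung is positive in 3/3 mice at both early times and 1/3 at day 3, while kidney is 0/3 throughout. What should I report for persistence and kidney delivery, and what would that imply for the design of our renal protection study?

Report that the cells lodged transiently in the lung and were not detected in the kidney. Give the counts directly: human POLR2E RNA was found in 3/3 lungs at 4 and 24 hours and 1/3 at day 3, and in 0/3 kidneys at every time. Design the protection study on the expectation that any benefit from intravenous dosing will come mainly from effects at a distance, such as secreted factors or immune modulation, with little or no renal engraftment.

The pattern makes physical sense. Cultured mesenchymal stem cells are large relative to pulmonary capillaries, so most are trapped on the first pass, and they are usually cleared within days even in NOD/SCID mice. RNA degrades quickly after cell death, making it a reasonable marker of surviving cells. With three mice per time and yes-or-no bands, you can describe a decline by day 3, but cannot calculate a half-life or claim complete clearance.

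Could the cells express POLR2E too weakly to show up in the kidney? That is unlikely to distort the picture. It encodes an essential RNA polymerase subunit that the cells need wherever they settle, and your positive lungs would show that it is detectable from this dose against a background of mouse RNA. The mouse housekeeping control establishes that the kidney cDNA amplifies. A few cells could fall below the detection limit, as with any marker, so "not detected" is the right wording, but the lung would still be the dominant destination.

For the renal study, give the cells close to the time of injury, so that their first day or so overlaps the damage you want to prevent, and consider repeat dosing for a prolonged injury. Judge efficacy by creatinine, urea and histology. If your hypothesis requires cells within the kidney, use renal arterial or subcapsular delivery.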